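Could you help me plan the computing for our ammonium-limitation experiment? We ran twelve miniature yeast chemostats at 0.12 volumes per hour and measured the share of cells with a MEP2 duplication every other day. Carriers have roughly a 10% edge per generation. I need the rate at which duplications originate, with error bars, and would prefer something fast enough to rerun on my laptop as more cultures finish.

Wright–Fisher is fast, but needs calibrating here. Even with matched effective size and excellent fits, expect accurate selection alongside a roughly fourfold inflated rate, with error bars that miss.

1. Build a stochastic chemostat simulator covering start-up, ammonium-dependent division, mutation and dilution.
2. Generate trajectories at known rates near yours, with s around 0.1.
3. Fit them with Wright–Fisher, recording interval coverage and the ratio of inferred to true rate.
4. Divide your experimental rates by that ratio, or fit the simulator directly.

Fourfold is only lightly established, so repeat the calibration whenever conditions change.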